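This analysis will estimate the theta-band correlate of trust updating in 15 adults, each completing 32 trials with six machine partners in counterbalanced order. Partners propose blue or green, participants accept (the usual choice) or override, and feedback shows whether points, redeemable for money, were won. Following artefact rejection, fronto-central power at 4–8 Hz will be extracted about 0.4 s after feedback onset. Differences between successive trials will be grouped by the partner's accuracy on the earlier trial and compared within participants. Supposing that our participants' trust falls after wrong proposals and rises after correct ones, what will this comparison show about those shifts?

If I imagine this analysis giving a convincing but wrong answer, with clean recordings and proper counterbalancing, the step I would go back to is the subtraction. I am taking theta on the later trial minus theta on the earlier one, then sorting by what happened on the earlier one. Because participants usually accept, a wrong proposal usually means a loss, and losses and errors evoke stronger fronto-central theta at about this latency whether or not trust changes.

So I can try a participant whose trust never moves. Say, purely for illustration, that theta is 3 units after wrong proposals and 1 after correct ones, and the partner is right 75% of the time. The next trial averages 1.5 whatever preceded it. The difference is then −1.5 after wrong proposals and +0.5 after correct ones. I get a fall after errors and a rise after successes with no updating at all. The gap between conditions is as large as the ordinary feedback effect, which probably exceeds any trust signal, and counterbalancing cannot remove it.

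Could disappointment also linger into the next trial? It could, but it would have to survive another proposal and decision and still rival a fresh feedback response. I expect that contribution to be much smaller, and the false pattern arises without it.

I therefore expect theta to fall after wrong proposals and rise after correct ones, apparently mirroring trust, but mainly reflecting the earlier trial's own feedback response. Even if trust shifts exactly as supposed, this comparison will not measure it. I would instead estimate trust from accept and override choices or ratings, then test whether single-trial theta predicts the subsequent update, controlling for that trial's accuracy, payoff and surprise.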